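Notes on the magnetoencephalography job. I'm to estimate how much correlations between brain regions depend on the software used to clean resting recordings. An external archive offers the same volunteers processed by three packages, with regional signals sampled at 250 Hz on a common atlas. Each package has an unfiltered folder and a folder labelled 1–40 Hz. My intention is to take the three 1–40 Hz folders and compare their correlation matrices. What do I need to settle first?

I need to know that those folders received the same treatment. In the ABIDE I fMRI release, NIAK's "filtered" regional series without global signal regression are simply its unfiltered series, whereas three other pipelines really filtered theirs. That tells me nothing certain about this archive, but a similar fault would make me credit software with a bandwidth difference.

For several volunteers, I'll calculate max|filtered − unfiltered| within each package. Zero means the option did nothing. Then I'll plot both spectra at 250 Hz sampling and look for a steep fall beyond 40 Hz. Subtraction alone can't distinguish two filtered copies from two unfiltered ones, and brain signals lose power at high frequencies anyway.

If only the filtered version has that edge in every package, I'll use the labelled folders. Otherwise I'll confirm across volunteers and match them: filtered throughout if both duplicates are filtered, unfiltered throughout if neither is. Should I need 1–40 Hz, I'll first try one filter of my own on everything.

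I'll measure the package gaps before and after matching, and report the matched comparison.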